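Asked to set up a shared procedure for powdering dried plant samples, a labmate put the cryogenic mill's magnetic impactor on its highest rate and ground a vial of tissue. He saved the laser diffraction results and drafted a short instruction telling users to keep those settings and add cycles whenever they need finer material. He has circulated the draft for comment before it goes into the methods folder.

The draft fixes the setting that most needs testing. A faster impactor does not always grind finer, and the highest rate can give roughly twice the particle diameter of an intermediate one. Users who add cycles there may spend nitrogen without gain and eventually coarsen their powder. Incomplete strokes and clumping of fines are possible causes, though neither has been demonstrated.

He should replace the instruction with a rate comparison. Using the normal vial load, he should precool for 5 minutes and run four 3-minute cycles at 10 per second, with 1 minute of cooling between them. Fresh portions then get the same treatment at 8, 12 and 15. Close spacing matters near the optimum, where being off by two can add half or more to the diameter.

Next, he should convert each diffraction result to D[3,2] = 1/Σ(vᵢ/dᵢ). This means dividing each class's volume fraction by its diameter, summing, and taking the reciprocal. The smallest value identifies the best rate. He should also read D90, the diameter below which 90% of the volume lies, to catch a coarse tail.

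Only then should he vary time, using four cycles of 1 to 5 minutes each and stopping where the improvement flattens. Independent millings at the selected and adjacent rates should confirm the ranking. The troubleshooting advice should tell users to try a lower rate first when fast grinding stalls. Anyone unable to test can fall back on four 4-minute cycles at 10 per second.

For roots whose chemistry need not be preserved, a preliminary 15-minute roast at 180 °C can cut size by about half. A few minutes longer can scorch them, and roasting changes color, solubility and composition.

Finally, the procedure should say that these settings have little validation, do not carry over to ball or rotor mills, and need rechecking with each new material, load or vial.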